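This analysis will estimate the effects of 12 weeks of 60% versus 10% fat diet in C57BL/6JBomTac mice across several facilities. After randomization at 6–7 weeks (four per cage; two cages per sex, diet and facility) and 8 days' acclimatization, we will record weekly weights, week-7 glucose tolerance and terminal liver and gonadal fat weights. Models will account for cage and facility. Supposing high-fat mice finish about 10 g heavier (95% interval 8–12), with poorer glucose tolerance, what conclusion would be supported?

Let's imagine we got this wrong despite clean randomization and sensible cage and facility models. What could have slipped through?

We might look first at the glucose dose. If we dose by body weight, heavier mice get more glucose without proportionately more lean tissue to clear it. At week 7 that could mean roughly 15–25% extra, which can exaggerate the gap. But a 60% fat diet usually impairs glucose handling in this background even with a fixed dose, so dosing is unlikely to explain it all. We should state the dosing basis and show fasting glucose.

Then we look at the food itself. Raising fat displaces carbohydrate and changes energy density and palatability. Those changes are part of the assigned diet, so they leave our comparison valid, although we cannot credit fat independently of calories.

We can conclude that assignment to the 60% diet caused about 10 g greater body weight after 12 weeks (95% interval 8–12 g) and poorer glucose tolerance at week 7, compared with the 10% diet, in this substrain across these facilities. We should show estimates by sex and facility, since the average need not apply equally to each, and use the gonadal fat and liver weights to describe the gain.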